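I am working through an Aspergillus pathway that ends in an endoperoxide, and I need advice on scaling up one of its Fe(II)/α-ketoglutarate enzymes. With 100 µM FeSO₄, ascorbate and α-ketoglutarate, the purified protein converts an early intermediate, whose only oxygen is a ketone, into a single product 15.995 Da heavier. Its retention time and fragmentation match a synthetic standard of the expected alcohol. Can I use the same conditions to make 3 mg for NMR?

A hasty verdict would treat this product as a possible iron artifact simply because the pathway ends in an endoperoxide. That concern applies when the compound in the tube has an O–O bond. Free Fe(II) can cleave the bond and leave an isomer of identical mass, which is why a suspected endoperoxide-forming enzyme is first assayed without added iron.

Your substrate contains no peroxide, gains just one oxygen atom and gives a product matching an authentic alcohol. Neither compound has an O–O bond to cleave, so keep the 100 µM FeSO₄ and scale up as usual.

Hold the concentrations constant and increase the volume, using enough substrate to cover incomplete conversion and purification losses. Make the iron and ascorbate stocks fresh, and shake the mixture gently in a roomy flask to supply oxygen. Include small controls lacking enzyme or α-ketoglutarate. Follow conversion by LC-MS, extract with ethyl acetate when it levels off, and purify the product. Then compare its proton and carbon spectra with those of your standard to confirm the site of hydroxylation.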